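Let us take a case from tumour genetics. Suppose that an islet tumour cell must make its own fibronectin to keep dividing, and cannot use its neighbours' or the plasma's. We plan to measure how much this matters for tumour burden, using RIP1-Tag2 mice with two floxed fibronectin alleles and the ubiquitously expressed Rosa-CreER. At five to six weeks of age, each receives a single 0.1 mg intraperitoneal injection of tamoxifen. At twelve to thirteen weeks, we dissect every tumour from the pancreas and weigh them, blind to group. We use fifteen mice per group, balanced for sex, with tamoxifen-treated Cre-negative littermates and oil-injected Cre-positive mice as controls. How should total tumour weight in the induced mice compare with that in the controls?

We should look first at the tamoxifen dose. Widespread deletion with Rosa-CreER usually takes about 1 to 2 mg daily for several days, so a single 0.1 mg injection gives us roughly a fiftieth of that or less. We should expect a mosaic in which many islet cells, probably most, retain at least one working allele.

Because each cell needs its own fibronectin, fully deleted cells stop dividing while their undeleted neighbours carry on. Tamoxifen clears within days, leaving those neighbours some six weeks to expand. Islets contain many potential tumour founders, so the tumours we finally weigh will consist largely of cells that escaped. Neither control group reveals this, and fifteen mice per group cannot correct it.

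We therefore expect total tumour weight to be close to that of controls, or only modestly lower, even though the requirement is absolute. To measure its importance, we should use a full, repeated tamoxifen course and quantify the intact floxed allele in islets soon after induction and again in the final tumours.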